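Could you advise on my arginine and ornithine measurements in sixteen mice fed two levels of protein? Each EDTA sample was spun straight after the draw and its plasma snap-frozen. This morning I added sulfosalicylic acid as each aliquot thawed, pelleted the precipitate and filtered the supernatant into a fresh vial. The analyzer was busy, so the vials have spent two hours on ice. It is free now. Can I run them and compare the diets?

Yes, go ahead. Two hours on ice is a hazard for mouse whole blood, where even a clean draw can end up with plasma arginine below 20 µM and ornithine above 150 µM, probably through arginase. That is why each tube needs immediate spinning and its plasma quick freezing, as yours had. What waited today was acid extract with the protein, including arginase, already removed. Run the vials with your usual standards and quality controls, plot the individual values, and compare the diets as planned.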